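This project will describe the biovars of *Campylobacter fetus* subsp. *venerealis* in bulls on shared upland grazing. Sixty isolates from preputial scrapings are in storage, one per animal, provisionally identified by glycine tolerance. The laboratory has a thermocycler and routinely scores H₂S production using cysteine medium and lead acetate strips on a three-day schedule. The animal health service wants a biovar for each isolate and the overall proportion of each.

A strip darkens as H₂S released from cysteine reacts with its lead acetate. Biovar venerealis has a partly deleted L-cysteine transporter and leaves the strip white. Biovar intermedius produces the gas, but about a fifth of its isolates are too slow to show it within three days. Stopping on the routine schedule would therefore inflate the venerealis count, so our final reading will be on day five.

1. We will confirm the subspecies by requiring both nahE and ISCfe1, using primers for the ISC2 region. Glycine tolerance can misidentify either subspecies, so the provisional identifications will be compared with PCR. Infections will be reported without awaiting a biovar.

2. Cultures will be incubated with their strips for five days at 37 °C in sealed microaerobic containers. Each run will include known strains of both biovars and an uninoculated tube, because contamination can resemble late production.

3. We will score strips at 72 hours and again on day five. Blackening on either occasion will count as intermedius. Every white strip at 72 hours will be logged as pending, however heavy the growth.

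4. The extra two days should reveal most slow producers. All remaining negatives will undergo L-cysteine transporter PCR, with 714 bp assigned to intermedius and 310 bp to venerealis.

5. A negative strip with a 714 bp product will count as intermedius, with both results shown. Sequencing can check whether the transporter is complete, although completeness does not guarantee detectable gas. Negatives lacking a PCR result will be listed separately as presumptive venerealis.

6. Proportions will be calculated from these final assignments and reported with the method and incubation time.

7. Evidence for the five-day reading is thin and does not cover other media or longer incubation. We will therefore also run the PCR on strip-positive isolates, to estimate the intermedius proportion, p, and each reading's miss rate, m. Assuming no false positives, pm/(pm + 1 − p) will give the chance that a local negative is really intermedius.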